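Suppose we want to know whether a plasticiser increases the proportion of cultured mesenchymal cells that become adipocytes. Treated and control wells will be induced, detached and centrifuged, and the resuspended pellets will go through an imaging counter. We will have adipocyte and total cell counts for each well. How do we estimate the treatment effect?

Begin with a well containing A adipocytes and B other cells. Its true proportion is p = A/(A + B). If the other cells pellet but only a share s of adipocytes does, the counter reports q = sA/(sA + B).

Thus q matches p when all adipocytes pellet, and approaches zero as more float. A treatment-to-control ratio does not generally cancel s.

We cannot assume its value. Adipocytes pellet in six-day induced OP9 cultures, while human marrow stromal cultures yield floating ones. Why is unknown, as is whether this treatment changes their behaviour.

For each condition, therefore, spin a small sample and count nucleated, lipid-rich cells in the surface, supernatant and pellet, judging maturity by diameter and droplets together. Compare counts and sizes with a well-mixed, unspun aliquot. For equal starting volumes, pellet adipocytes divided by unspun adipocytes estimates s.

Keep the pellet, and recover any floating adipocytes as well. Sum A and B across the fractions, calculate p for each well, and compare those values between treated and control cultures.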